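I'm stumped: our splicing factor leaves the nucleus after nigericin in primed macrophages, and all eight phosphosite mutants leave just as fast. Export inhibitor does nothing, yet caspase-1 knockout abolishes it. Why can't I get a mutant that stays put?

My best bet is that your protein is leaking out of the nucleus as the cells undergo pyroptosis. Caspase-1 dependence, indifference to the export inhibitor and eight equally mobile mutants all fit loss of the nuclear barrier, in which case there is no export signal to mutate.

I'd consider three causes, in this order:

- The nucleus becomes leaky downstream of gasdermin D. An unrelated nuclear protein should escape at the same time, and gasdermin D knockout should prevent the early exit. Look within the first hour, since those knockouts can later turn to apoptosis.
- Caspase-1 cleaves your factor, separating it from its NLS or retention domain. You should see a fragment, and exit may persist without gasdermin D. Map the cut and change the aspartate to alanine, which could give you your stationary mutant.
- The factor loses an RNA or protein anchor. Suspect this if it leaves intact while the barrier holds, and test whether it becomes easier to extract with mild detergent before moving. If so, map its binding domain.

The quickest discriminator is a movie of your factor alongside an inert reporter too large to diffuse out readily, such as NLS-tagged triple GFP, with a far-red impermeant DNA dye in the medium. Image every minute or two for 60 to 90 minutes after nigericin, and align cells to dye entry. Simultaneous exit of factor and reporter means leakage, while a clear head start for your factor suggests something selective. H2B won't do as the control because it stays bound to chromatin.

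Alongside that, blot cells and supernatant at 0, 15, 30 and 60 minutes, ideally with antibodies to both ends. Glycine at 5 mM helps keep material in the cells, but it blocks only final rupture, so exit in glycine doesn't exclude pyroptosis.

If it is leakage, stop making phosphomutants. Should you still need a version that stays put, try an H2B fusion and check that it still supports splicing.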